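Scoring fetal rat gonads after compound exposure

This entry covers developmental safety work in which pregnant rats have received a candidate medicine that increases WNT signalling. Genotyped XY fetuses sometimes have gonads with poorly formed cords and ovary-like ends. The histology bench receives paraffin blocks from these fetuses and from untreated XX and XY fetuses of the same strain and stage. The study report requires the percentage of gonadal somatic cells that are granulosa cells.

1. Add PAX8 to a FOXL2, SOX9 and NR5A1 panel. In sex-reversing Znrf3 mutant mice, Pax8-expressing supporting-like cells expand and acquire Foxl2, inflating FOXL2-positive, SOX9-negative counts. Rats may differ, so compare FOXL2/PAX8 overlap in exposed and untreated gonads.

2. Set PAX8 positivity just above negative-control background, and check that mesonephric tubules stain. This setting matters most, because the cells that best mimic granulosa cells have the weakest Pax8 expression.

3. Record both poles, the centre and the mesonephric border individually. Trimming away rete and interstitium is insufficient, as the mimics appear to extend into ovarian regions.

4. Log FOXL2 cells lacking SOX9 and PAX8 as candidates, FOXL2/PAX8 cells as possible supporting-like cells, and PAX8-negative FOXL2/SOX9 cells as mixed. This keeps doubtful identities visible.

5. Give 100 × candidates / gonadal somatic cells, then repeat with every FOXL2-positive, SOX9-negative cell. The difference conveys ambiguity without bounding the answer.

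6. Mark the result provisional unless single-cell RNA sequencing of individual exposed and control gonads supports it. The panel has not been validated, no known marker separates these types cleanly, and precursors can pass as candidates.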